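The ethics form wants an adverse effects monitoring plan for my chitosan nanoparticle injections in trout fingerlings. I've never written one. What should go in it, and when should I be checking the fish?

Your plan should state what might go wrong, when you'll check, what triggers action and who is responsible. Expect brief appetite loss and mild local inflammation or pigmentation, and list anaesthetic complications, injection injury, infection, abdominal fluid and peritoneal adhesions as less common risks.

I'd propose this schedule:

- Watch continuously until fish recover from anaesthesia, then check at about 1 and 4 hours.
- Check twice daily for seven days, then daily, including weekends. Restart after any booster.
- At scheduled samplings, say three and ten weeks, weigh fish and examine injection sites. In those killed, record fluid and score adhesions and pigmentation separately (0 to 3), since the usual Speilberg scale misses fluid and pigment that trout can develop without adhesions. Chitosan may cause neither, so compare with controls. Fix the injection site, underlying fat and anterior kidney to check microscopically for inflammation and fibrin.

Attach a score sheet covering feeding, swimming, ventilation, colour, swelling (including abdominal distension) and wounds, and record temperature, oxygen and ammonia alongside. Agree action thresholds with your vet, for example:

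- Darkening, distension or reduced feeding prompts extra checks and water testing, with veterinary advice if it lasts beyond 48 hours.
- Persistent loss of equilibrium, severe respiratory distress, deep ulceration or unresponsiveness means immediate euthanasia by buffered MS-222 overdose, with death confirmed by a second method.
- Mortality above 2% in a tank within 24 hours pauses injections and triggers necropsy and reporting.

Name the trained observers and an out-of-hours contact. Include uninjected and vehicle controls and a pilot of five to ten fish per dose, watched for 72 hours. Check the suspension's pH beforehand, since residual acetic acid from dissolving chitosan can itself cause irritation.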